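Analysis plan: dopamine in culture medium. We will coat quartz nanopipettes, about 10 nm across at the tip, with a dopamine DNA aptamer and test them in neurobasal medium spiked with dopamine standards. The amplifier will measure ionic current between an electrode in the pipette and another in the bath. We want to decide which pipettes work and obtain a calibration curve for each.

Calibration will use the current at +0.5 V, pipette relative to bath, because these sensors respond on their low-current branch. The larger current at negative bias can stay flat in a working pipette.

We will record full sweeps from −0.5 to +0.5 V in repeated medium blanks and each standard, then plot (I − I_blank)/I_blank at +0.5 V against log concentration. Direction will come from the sweeps, since dopamine lowers its sensor's current while equally charged serotonin raises its own sensor's. We will accept pipettes whose concentration-dependent drop at +0.5 V exceeds blank drift.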